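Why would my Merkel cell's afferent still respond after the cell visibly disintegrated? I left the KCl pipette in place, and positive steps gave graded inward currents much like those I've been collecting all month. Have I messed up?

Most likely your pipette was stimulating the afferent directly. Positive steps drive potassium out of an open KCl tip, producing graded inward current in a nearby terminal. Electrical pickup is the other main possibility. That response wasn't Merkel cell transmission, and the resemblance puts this month's data in question, but doesn't prove them wrong, because a tight seal keeps pipette solution out of the bath.

I'd check in this order:

1. Review seal, holding current and input resistance, using the sweeps that gave responses, before leak subtraction. An intact Merkel cell shows membrane capacity transients and voltage-gated currents. An open tip shows neither, and its current-voltage plot is a steep line through the origin. Exclude those sweeps. Responses that appeared or grew as the cell became leaky are also suspect.
2. Compare the afferent traces. Potassium responses favour positive steps and can combine a slow creep with instant, equal jumps at onset and offset, so speed doesn't rule them out. Pickup is immediate and mirrors with negative steps.
3. Repeat the steps with an open KCl pipette in the same position, then farther away, then with NaCl. A response needing both potassium and proximity indicates potassium ejection.
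4. In intact pairs, try cadmium at around 100 µM, or low calcium with magnesium replacement. Chemical transmission should largely disappear, while these artefacts should persist.

For new recordings, require a gigaseal and monitor leak every sweep. Potassium gluconate won't solve this, since it still supplies potassium. If doubt remains, optogenetic stimulation avoids the pipette altogether.

Keep today's recording as a control, and hold off pooling the earlier ones until you've checked them.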